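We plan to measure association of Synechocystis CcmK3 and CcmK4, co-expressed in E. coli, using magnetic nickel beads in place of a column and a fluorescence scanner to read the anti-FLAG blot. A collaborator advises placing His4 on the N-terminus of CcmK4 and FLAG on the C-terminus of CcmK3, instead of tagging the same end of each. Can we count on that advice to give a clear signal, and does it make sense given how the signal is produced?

Yes. That arrangement gives an intense partner band, and the captured material contains true mixed hexamers.

To see why the choice carries over to your equipment, follow the signal. Beads capture hexamers containing His-tagged CcmK4, and the scanner reports the FLAG-tagged CcmK3 that comes with them. Within the linear range, therefore:

FLAG signal ∝ bait recovered × partner carried per unit of bait.

A faint band can come from either factor, so it cannot by itself establish poor mixing. With two C-terminal tags, both bait recovery and the FLAG band fall. With two N-terminal tags, the signal is also reduced. The underlying cause is unknown, but beads and scanner still rely on the same tagged proteins, so changing equipment does not remove the need to tag them well.

Next, the recovered bait includes CcmK4 homo-hexamers, which contribute no FLAG. Expect a band weaker than that from His-tagged CcmK4 co-expressed with FLAG-tagged CcmK4. Which design best represents untagged mixing has not been established, so treat the band as evidence of association.

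Build the recommended construct, run that CcmK4 control alongside it, and confirm eluted bait on a stained gel before scanning.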